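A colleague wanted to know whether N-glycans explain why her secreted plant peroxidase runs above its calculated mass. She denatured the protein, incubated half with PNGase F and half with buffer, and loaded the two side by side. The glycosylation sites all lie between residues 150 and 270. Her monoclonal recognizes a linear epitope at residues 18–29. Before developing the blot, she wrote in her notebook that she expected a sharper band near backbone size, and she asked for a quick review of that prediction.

Her prediction is reasonable. A monoclonal can lose its signal after PNGase F when an occupied site lies within or beside its epitope, since the enzyme turns that asparagine into aspartate. Here the nearest site is more than 100 residues away, so digestion leaves the recognized stretch unchanged.

She should develop the blot as planned and compare the two lanes. A drop to the calculated mass would indicate that N-glycans account for the difference. If the shift falls short, she should remember that some plant glycans carry a core fucose that resists this enzyme.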